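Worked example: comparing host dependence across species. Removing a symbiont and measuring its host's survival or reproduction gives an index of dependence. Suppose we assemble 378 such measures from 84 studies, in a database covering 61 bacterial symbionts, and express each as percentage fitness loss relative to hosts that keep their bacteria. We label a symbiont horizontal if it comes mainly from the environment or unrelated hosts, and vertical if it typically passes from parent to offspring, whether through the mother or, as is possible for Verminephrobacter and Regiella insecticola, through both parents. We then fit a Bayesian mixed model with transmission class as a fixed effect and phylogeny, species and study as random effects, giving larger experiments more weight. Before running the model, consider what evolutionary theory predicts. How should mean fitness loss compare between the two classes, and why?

A vertically transmitted symbiont reproduces through its host's offspring, so selection favours contributions to host fitness. Reliable inheritance also lets the host lose functions that its partner supplies. Horizontal acquisition aligns their interests less closely and sometimes fails, favouring hosts that can manage alone.

Biparental transmission could weaken this argument by mixing strains and encouraging competition among them. However, it is noted for only two of 61 symbionts, and their transmission still depends on host reproduction, so it is unlikely to move the class mean much. A broader concern is that some inherited symbionts are dispensable, while some acquired ones are essential. Such cases would have to dominate the database to reverse the prediction. Since inherited nutritional partnerships often produce near-total reproductive failure on removal, overlap between the classes is much likelier than reversal.

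Mean fitness loss should therefore be greater after removal of vertically transmitted symbionts, because aligned interests and dependable inheritance favour the evolution of dependence. Accounting for phylogeny may widen the interval, since these partnerships cluster in related hosts. The result would be an association, as dependence can itself select for vertical transmission.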